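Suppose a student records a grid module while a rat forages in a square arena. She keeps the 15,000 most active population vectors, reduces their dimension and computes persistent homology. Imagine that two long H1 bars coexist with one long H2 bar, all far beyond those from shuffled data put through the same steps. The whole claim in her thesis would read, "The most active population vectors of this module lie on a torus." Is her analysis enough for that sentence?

Let us recall when the choice of time points gets people into trouble. In open-field grid recordings, the torus is far weaker in random samples than in the most active vectors. In Poisson simulations without oscillations, random samples give the clearer torus. So if you rank a recording against such a model, your selection rule can pick the winner. And if you announce that a torus is absent, you may have missed one that the other rule would reveal. For those claims, you run both rules.

Now read her sentence again. She ranks nothing against a model, and she declares nothing absent. Her claim concerns the most active vectors, which are exactly what she analysed. Two persistent loops and a persistent cavity, present at the same scale, are the signature of a torus, and her shuffles underwent the same selection. A faint barcode from random time points would leave that statement standing.

One rule is enough here. She should describe her selection, show the barcodes beside the shuffle thresholds, and report the torus as written.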